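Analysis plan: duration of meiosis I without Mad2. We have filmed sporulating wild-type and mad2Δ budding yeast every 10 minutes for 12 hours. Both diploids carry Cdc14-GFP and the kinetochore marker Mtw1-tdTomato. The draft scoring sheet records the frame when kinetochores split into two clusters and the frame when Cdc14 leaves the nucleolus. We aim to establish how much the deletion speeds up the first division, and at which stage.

One strain lacks MAD2, and in that background Cdc14 release often precedes kinetochore splitting. Treating release as anaphase onset would exaggerate the acceleration, so we will film Rec8-GFP Mtw1-tdTomato strains and score three events per cell.

1. Prophase exit, t0, is the reclustering of dispersed kinetochores.
2. Metaphase I entry, t1, is the splitting of that cluster.
3. Anaphase I onset, t2, is the first frame of abrupt, sustained loss of bulk Rec8. Pericentromeric signal will remain until meiosis II.

We will calibrate the intensity threshold against poleward separation in pilot movies of each genotype, then fix one rule.

We will report t1 − t0 and t2 − t1 beside the total, because deleting MAD2 lengthens the first interval while shortening the second. A mad3Δ strain will be added, and effects confined to mad2Δ will not be attributed to checkpoint loss.

From the existing movies, we will plot release time minus splitting time. Cells with negative values will be retained, since excluding them would selectively remove affected mutants.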